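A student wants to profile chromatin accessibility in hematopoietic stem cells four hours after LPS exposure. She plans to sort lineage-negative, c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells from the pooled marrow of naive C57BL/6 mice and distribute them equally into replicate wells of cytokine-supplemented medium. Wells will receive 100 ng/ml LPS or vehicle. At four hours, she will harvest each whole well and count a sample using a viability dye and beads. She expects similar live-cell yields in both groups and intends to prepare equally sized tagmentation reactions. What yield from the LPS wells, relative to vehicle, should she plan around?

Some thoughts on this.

Where could cells go missing between the sort and the count? I start with the sort. The mice are naive, and one pool is split equally. In an animal, LPS can mobilize stem cells and shift their markers. Here the cells are chosen before exposure and never gated on those markers again, so neither effect can change the yield.

Could LPS kill them in the well? Stem cells can respond through TLR4, but I expect mainly signaling and transcription at this dose. The medium supplies survival cytokines. The sort has removed nearly all the mature myeloid cells that would release TNF and other mediators in quantity. Some cells will die from sorting stress, but both groups share that loss.

Could LPS increase their number? It can push stem cells toward cycling. But these cells are mostly quiescent and usually need more than a day to divide. Four hours is too short.

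What about the harvest? Activated cells might cling to plastic a little more. That matters for macrophages, but I doubt it matters much for stem cells this early. She collects the whole well, so cells that change phenotype are still counted. Losses to tips and tubes should be similar in both groups, and the beads and dye will measure what she actually recovers.

I find no convincing route to a selective loss, and I am fairly confident in her expectation. She should plan on an LPS yield of about 100% of vehicle and prepare equally sized tagmentation reactions as intended.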